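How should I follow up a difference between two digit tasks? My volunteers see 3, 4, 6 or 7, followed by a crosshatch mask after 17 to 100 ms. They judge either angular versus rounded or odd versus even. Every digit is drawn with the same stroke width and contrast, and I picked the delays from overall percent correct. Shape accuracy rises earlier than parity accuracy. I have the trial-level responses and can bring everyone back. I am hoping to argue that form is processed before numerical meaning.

A quick write-up could credit faster shape processing for an advantage produced by guessing. If crosshatching hides 4 and 7 best, answering "angular" on apparently empty trials pays off. Parity gains nothing, because one is even and the other odd. Identical drawing settings do not prevent this, so equalise detection of the individual digits before rerunning.

1. Collect present/absent responses with your mask and 50% blanks. Interleave digits and delays from chance to ceiling, jittering the mask so that overlap is no cue.
2. Calculate d′ = z(hit rate) − z(false-alarm rate) for every volunteer, digit and delay from the shared blanks, with bootstrap confidence intervals.
3. Examine intermediate delays, where differences show. Check whether the weakest digits share an answer in either task.
4. Change individual contrasts or stroke widths, swap the mask, or replace digits, then retest until detection is similar. This step matters most. The leftover accuracy gain is (c − 0.5)(b − a)/2, where a and b are the chances of seeing each category and c is how often unseen trials get the first category's answer. It should be well below your expected effect.
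5. Rerun at common delays that keep both tasks off floor and ceiling, with each digit's settings fixed across tasks. Include a detection block and inspect errors by digit.
6. For each volunteer, model the chance of seeing a digit as s = 1 − exp(−(delay/α)^β), with one α per digit across tasks and one β. Predicted accuracy is s + (1 − s)g, where g is that task's probability of guessing the digit's correct answer. Give blanks their own curve for seeing absence. Compare this by AICc against a model with one α per task. If the digit model wins, your gap need not reflect different processing.

Evidence for this guessing account is thin and the remedy is untested, so rely on your own detection checks. Matching will not equate the features the tasks need, and U-shaped masking would require a different curve.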